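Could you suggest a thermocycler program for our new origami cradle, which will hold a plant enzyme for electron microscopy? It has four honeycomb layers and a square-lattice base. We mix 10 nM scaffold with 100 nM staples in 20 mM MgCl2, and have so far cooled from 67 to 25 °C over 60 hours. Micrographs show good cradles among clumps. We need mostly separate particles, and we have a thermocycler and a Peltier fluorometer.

Your cradle may finish folding within hours, and the remaining warm time probably lets finished particles stick together. Locate its folding window before spending another 60 hours.

1. Put your usual mixture in the fluorometer, with excitation and detection both near 350 nm. Correct any monochromator offset. You are now measuring scattering, which rises as staples join the scaffold.
2. Denature at 67 °C, then descend in 1 °C steps of about 30 minutes. Early spikes may be bubbles.
3. Mark the steps with large rises. Keep going through the 50s, since mixed lattices can fold lower and more slowly.
4. Assign 10–30 minutes to steps that plateau promptly, and about an hour to those still climbing.
5. Program 15 minutes at 67 °C, those steps alone, and a rapid drop to 4 °C.

Aggregates scatter too, so run an agarose gel and image the extracted leading band. Incomplete cradles call for revisiting the window and dwells, while multimers call for less warm time below it. The evidence covers few designs, so keep your old preparation alongside for comparison.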